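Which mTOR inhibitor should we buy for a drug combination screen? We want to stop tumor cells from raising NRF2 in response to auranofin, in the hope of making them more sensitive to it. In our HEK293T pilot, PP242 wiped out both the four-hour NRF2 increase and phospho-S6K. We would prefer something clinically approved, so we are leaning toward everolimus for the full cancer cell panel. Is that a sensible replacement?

Hold the order until you know that mTOR explains your pilot. PP242 can prevent NRF2 buildup in HEK293T cells even where Torin1, rapamycin and starvation leave it untouched. Neither vanishing phospho-S6K nor NRF2's brief lifetime shows that everolimus will share that activity.

Repeat the pilot with vehicle, PP242, Torin1, 20–100 nM rapamycin and medium lacking serum and amino acids, each with and without auranofin under identical oxygen conditions. Torin1 is the deciding arm, because it is an unrelated active-site inhibitor, while rapamycin and everolimus inhibit mTOR only partly. Begin at 250 nM and adjust until phospho-4E-BP1 and phospho-S6K match the PP242 lanes. Subtract each arm's baseline from its auranofin value, using loading-normalized NRF2, and test those differences against vehicle.

If PP242 alone works, it is probably acting off-target, and your NRF2 rationale for everolimus falls away. If Torin1 works too, confirm genetically, and favor everolimus only if rapamycin also works.

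Data on this are scant and labs have seen different things, so repeat the comparison in a few of your tumor lines at the screen's exposure time.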